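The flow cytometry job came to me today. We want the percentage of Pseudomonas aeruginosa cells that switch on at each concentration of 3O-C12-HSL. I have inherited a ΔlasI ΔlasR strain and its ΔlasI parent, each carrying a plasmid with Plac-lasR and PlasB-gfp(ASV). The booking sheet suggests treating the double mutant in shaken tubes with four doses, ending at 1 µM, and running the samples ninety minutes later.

A quick run could label these cells insensitive when they simply lack receptor or have not had time to brighten. Plac-lasR can fail to provide detectable LasR activity in P. aeruginosa, even without LacI, and a cytometer depends on that receptor as much as a microscope does. The receptor and timing evidence is narrow and other labs' experience is mixed, so I need my own checks.

First, I will give both strains solvent or 1 µM signal for about six hours. My default is the ΔlasI parent with its chromosomal lasR. If only that strain responds, I will treat the chromosome as the receptor source. Should we need the deletion, I will supply lasR from a promoter validated in this host and retest. A bright wild type would prove nothing about the cassette.

Second, I will wash induced cells into buffer without nutrients or signal, sample over time, and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k and could be about six hours despite the ASV tag. At growth rate µ and constant production, the half-time to steady state is ln(2)/(k + µ). Fast growth in tubes should shorten the wait, but resetting can take longer than induction, so I will always start with uninduced exponential cells.

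Third, I will run solvent and half-log steps from 1 nM to at least 10 µM, sampling through six hours or longer. Weak doses cross the ON gate later, so both low and high doses must inform the endpoint. Midpoints can range from tens of nanomolar or less to hundreds, which makes 1 µM an unsafe ceiling. Once I see a plateau, I will add closely spaced doses around the midpoint.

Finally, I will set the gate from the solvent control and report intensity alongside percentage ON, since the percentage saturates first. I will also measure growth at every dose, because slower division leaves more GFP in each cell.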